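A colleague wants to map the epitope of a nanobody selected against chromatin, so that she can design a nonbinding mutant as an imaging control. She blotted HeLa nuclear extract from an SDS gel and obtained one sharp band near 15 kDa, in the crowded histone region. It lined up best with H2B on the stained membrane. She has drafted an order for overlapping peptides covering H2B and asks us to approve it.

Hold the order, because one clean band does not establish one target polypeptide. Overlapping H2A and H2B can apparently reassociate on the membrane, and a nanobody requiring that dimer could miss every peptide. Under the original conditions, blot each core histone alone beside H2A plus H2B, H3 plus H4, and all four, keeping each histone's amount constant. If H2B alone reacts, mapping it is reasonable. If a pair reacts while its components stay blank, confirm by adding soluble partner to each blotted subunit before probing, and by ELISA of subunits versus complex. Then map using mutations in the assembled complex.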